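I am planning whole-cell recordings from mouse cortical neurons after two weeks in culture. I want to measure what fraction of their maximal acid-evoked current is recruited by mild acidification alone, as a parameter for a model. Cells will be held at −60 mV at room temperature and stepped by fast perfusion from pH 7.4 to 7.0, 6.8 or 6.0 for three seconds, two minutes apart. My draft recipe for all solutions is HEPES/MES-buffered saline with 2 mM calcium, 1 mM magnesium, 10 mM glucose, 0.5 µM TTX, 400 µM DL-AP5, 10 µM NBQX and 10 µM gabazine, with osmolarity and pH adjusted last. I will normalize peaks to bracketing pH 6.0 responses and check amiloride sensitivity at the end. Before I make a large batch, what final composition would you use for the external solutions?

At pH 7.0 and 6.8, you are working on the steep foot of the activation curve for acid-sensing channels, while pH 6.0 is much nearer the top. Anything that slightly shifts proton sensitivity can therefore change your numerator considerably and your denominator very little. Bracketing corrects for rundown, but it cannot correct for an ingredient present throughout.

Calcium and magnesium do influence that sensitivity, but yours are conventional concentrations that you can state as conditions of the model. HEPES and MES cover your range, and two minutes at pH 7.4 should allow adequate recovery. TTX, NBQX and gabazine are at ordinary low doses and usefully suppress firing and synaptic currents that would obscure small responses.

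The AP5 is harder to justify. At 400 µM, you would be bathing channels that sense protons through clusters of charged residues in a substantial concentration of a charged glutamate analogue. Its selectivity among glutamate receptors does not establish that it is inert here. I cannot tell from the recipe whether it would shift gating, but if it favored opening by even a tenth of a pH unit, your mild responses could roughly double. They would still be blocked by amiloride, and your model would attribute the whole fraction to acid alone.

What would you gain for that risk? You add no glutamate or glycine, fast perfusion removes what the cells release, and TTX suppresses network activity. Magnesium blocks most NMDA current at −60 mV, and acidification inhibits it further. There should be very little left for AP5 to remove, so I am confident that omitting it costs little, even though its interference is uncertain.

I would make the batch without AP5, using 140 mM NaCl, 5 mM KCl, 2 mM calcium chloride, 1 mM magnesium chloride, and 10 mM each of HEPES, MES and glucose. Add 0.5 µM TTX, 10 µM NBQX and 10 µM gabazine to the working portions, then set each pH at room temperature and match the osmolarities.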